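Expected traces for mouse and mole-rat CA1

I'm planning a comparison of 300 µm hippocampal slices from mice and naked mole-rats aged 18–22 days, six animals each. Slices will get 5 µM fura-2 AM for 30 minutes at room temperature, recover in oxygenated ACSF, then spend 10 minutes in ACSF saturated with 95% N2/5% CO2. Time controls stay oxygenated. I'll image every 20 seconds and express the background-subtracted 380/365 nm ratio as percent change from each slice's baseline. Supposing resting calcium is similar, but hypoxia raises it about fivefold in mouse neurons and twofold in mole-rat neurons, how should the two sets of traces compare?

I'll start with the direction. Calcium binding reduces fura-2 fluorescence excited at 380 nm, while 365 nm is close to the isosbestic point. The 380/365 ratio therefore falls as calcium rises.

For the size, I'll assume resting calcium of about 75 nM and a dissociation constant near 225 nM. The dye starts 25% bound, reaching 40% after a doubling and about 63% after a fivefold rise. If bound dye is roughly a tenth as bright at 380 nm, the ideal ratio falls by about 17% and 44%, respectively. Could saturation hide the difference? Resting calcium would have to be several times higher for the responses to converge, which is unlikely in healthy neurons.

I also wonder about loading and autofluorescence. AM loading is patchy at this age, and hypoxia raises NADH fluorescence, which can itself lower this ratio. Subtracting nearby tissue background at each wavelength in every frame should remove much of that contribution. To erase the contrast, the remaining error would have to rival a gap of more than 20 percentage points and differ between species in the right direction. With clearly labelled somata, I'd expect it to alter the amplitudes without changing their order. Dye-free slices would show how much remains.

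So I expect both sets of traces to start at zero and move downward after the solution exchange, with the mouse traces falling clearly further. My rough ideal estimates are −40 to −45% for mice and −15 to −20% for mole-rats, and both may be smaller in real slices because of out-of-focus dye and unresponsive cells. The mouse deflection should be about two to three times larger, while oxygenated controls stay near zero apart from slight drift. Sampling every 20 seconds should resolve this comfortably, although converting the percentages into calcium concentrations would require calibration.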